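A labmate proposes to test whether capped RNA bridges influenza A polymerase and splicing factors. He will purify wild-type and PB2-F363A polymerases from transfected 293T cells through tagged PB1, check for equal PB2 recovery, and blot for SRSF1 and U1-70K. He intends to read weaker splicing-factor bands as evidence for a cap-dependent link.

The most valuable addition is an antibody against serine-5-phosphorylated RNA polymerase II (Pol II). In these cells, F363A cuts that association more than fivefold in one or more influenza A backgrounds, although trimers form normally. His PB2 control would pass regardless. Since splicing factors associate with transcribing Pol II, weaker bands could reflect the missing Pol II and would not establish a capped RNA bridge.

He should harvest at 42 h and probe mock, wild-type and mutant eluates for both PB2 and Pol II, relative to recovered PB1. A reduction in either calls for an independent mutant.

Simply switching to F404A is insufficient. It holds on to Pol II, but remains fully active on a cap-dependent reporter in a separate strain background. He needs to compare his own construct with wild type for direct cap binding and minigenome expression.

The splicing-factor comparison should go forward once he has a mutant that is defective in those two assays and normal on the two blots.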